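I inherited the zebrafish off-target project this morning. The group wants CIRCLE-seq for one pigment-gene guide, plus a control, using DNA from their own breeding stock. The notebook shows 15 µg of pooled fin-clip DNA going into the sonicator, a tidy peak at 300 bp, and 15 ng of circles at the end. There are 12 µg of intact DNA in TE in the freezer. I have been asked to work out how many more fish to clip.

At 0.1% recovery, I would need 500 µg to get 500 ng of circles. But that assumes I keep sonicating, and the fragmentation method can change recovery enormously. With enzymes, a few micrograms per reaction may be enough, so I should try them before touching any fish.

The tidy peak tells me about length, but nothing about whether both ends accept adapters. Damaged ends would explain the loss, though that is only a hypothesis.

First I must exchange the TE for EDTA-free buffer, or I will inhibit the enzymes. I will spend a little DNA on a time course to find the digestion that gives 300 bp, then digest 4 µg. After end repair, A-tailing and stem-loop adapter ligation, I will treat with lambda exonuclease and exonuclease I, followed by USER and polynucleotide kinase. Then I will circularize at 5 ng/µL and finish with Plasmid-Safe DNase.

Support for the switch is thin, so my own yield will decide. I will divide 500 ng by the fraction recovered and book clipping only if our stock falls short.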